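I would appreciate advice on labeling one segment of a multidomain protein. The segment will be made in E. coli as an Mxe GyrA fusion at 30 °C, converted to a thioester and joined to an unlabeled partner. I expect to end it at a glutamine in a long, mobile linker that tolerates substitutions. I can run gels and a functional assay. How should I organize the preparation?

The glutamine directly before the intein deserves attention. At your temperature, Gln, Lys and Arg junctions often lose around half their fusion inside the bacteria, taking the label with it. Glycine yields plenty of fragment despite its bad name. These findings rest on one protein's flexible linker, and other labs' results are mixed, so begin with an unlabeled check.

1. Build fusions at several linker positions, including your site with both Gln and Gly. Glycine is no guaranteed cure, since neighboring residues may govern the loss.
2. Induce for 6 hours at 25 °C, and compare intact and cleaved fusion on gels.
3. Capture on chitin without thiol. Release with 200 mM MESNA in 500 mM HEPES, pH 7.4, for over 12 hours at room temperature, and inspect the beads for leftover fusion.
4. Ligate in that buffer with 0.6–1.5 mM thioester and 0.2–0.3 mM partner, matching concentrations across candidates. Limited evidence suggests Gly ligates better than Gln.

Assay the products, and commit your isotope to the junction with the highest functional yield per liter.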